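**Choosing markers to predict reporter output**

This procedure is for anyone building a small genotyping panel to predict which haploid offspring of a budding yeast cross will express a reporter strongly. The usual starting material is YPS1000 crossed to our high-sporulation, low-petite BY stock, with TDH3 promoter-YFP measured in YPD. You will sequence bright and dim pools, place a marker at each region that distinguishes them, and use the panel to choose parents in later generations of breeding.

The panel will be used in later generations, when the blocks inherited from the first cross have begun to break up. A marker chosen after one meiosis reports a long block's net effect, and that block may contain several loci. In this system, three meioses reveal considerably more loci than one, and two additional sorts do not supply the missing ones.

1. Sporulate the hybrid on potassium acetate to at least 50%, so that plenty of recombinants go forward.
2. Digest with 200 µL of 0.3 mg/mL 100T zymolyase for one hour to open the asci. Wash, then vortex in water for two minutes to stick the spores to the tube wall.
3. Rinse gently to remove unattached cells. Sonicate for 10 seconds in 0.02% Triton-X to release the spores.
4. Save some first-round progeny. Results differ between labs, so these will be your check on the gain.
5. Mate the rest overnight on YPD and repeat, for three meioses in all, to shorten the blocks. Do not select on brightness, which would skew the alleles available for mapping.
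6. From each population, collect over a million haploids of one mating type. Gate the middle 80% by size and sort 100,000 from each 5% tail of size-corrected fluorescence, so that you select on expression and not on size.
7. Make a random sort without regard to fluorescence, to estimate the false discovery rate.
8. If time remains, regrow for 20 hours and re-sort each pool in its own direction, twice, treating both populations alike. This strengthens signals and can add weak loci, although most peak positions and directions stay put.
9. Sequence and call peaks from allele-frequency differences, using one false discovery rate so that the counts are comparable. Expect clearly more from three meioses. Without that gain, spend future effort on replicates.
10. Place your markers at the three-meiosis peaks, scoring the allele enriched in the bright pool as favorable.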